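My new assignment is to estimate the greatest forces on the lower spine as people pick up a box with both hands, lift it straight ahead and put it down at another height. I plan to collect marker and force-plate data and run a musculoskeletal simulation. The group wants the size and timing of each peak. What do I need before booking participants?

Above all, I need load cells in the handles. Just assigning half the box's mass to each hand works mid-lift, but it overstates most pickup and placement peaks by as much as a quarter and displaces them in time. Only the low-shelf pickup may escape.

Labs get differing results here, so I'll check any mass-based run of ours: a vertical pelvis residual over 5% of peak net external force at a spinal peak makes that peak unverified.

I'll book sessions once the handles are fitted, and apply their measured loads in place of the box's mass.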